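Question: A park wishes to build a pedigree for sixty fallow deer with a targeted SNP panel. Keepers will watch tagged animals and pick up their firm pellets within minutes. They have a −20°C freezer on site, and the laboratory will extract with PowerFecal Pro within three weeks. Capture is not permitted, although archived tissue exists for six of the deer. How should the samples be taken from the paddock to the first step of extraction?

Model answer: Degradation in the field is the obvious concern, but pellets gathered within minutes have had almost no exposure.

The harder problem is separating a sparse surface deposit from the large object carrying it. Cutting probably takes an incomplete share of any such deposit, together with much of the carrier, whereas rinsing can reach every side and leave the carrier whole.

The deposit here consists of deer cells, and the carrier is forage residue containing microbes and inhibitors. In koalas, freezing pellets and shaving them later leaves well over half the loci uncalled. If deer behave similarly, that choice would leave gaps in the pedigree where poorly typed parents had been discarded. Since this is another species, the expectation needs testing.

The method to try is washing at collection. Keepers carry tubes wide enough for a pellet to tumble, each holding 800 µL of CD1 lysis buffer. They add one pellet, shake without breaking it, and remove it. Shaking must be specified, because soaking alone does little for koala samples. The liquid is kept cold, frozen promptly and transferred straight into the kit.

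A pilot on the six deer with archived tissue should fix the time and force of shaking. Adopt the wash if its fraction of uncalled loci is acceptable, including in the worst samples, and its genotypes agree with the tissue.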